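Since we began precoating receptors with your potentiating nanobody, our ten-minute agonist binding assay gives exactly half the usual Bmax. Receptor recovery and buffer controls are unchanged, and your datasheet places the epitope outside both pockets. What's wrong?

The precoating step is the likeliest cause. A potentiating nanobody can hold a pocket in its closed, agonist-bound shape from a distant epitope, greatly slowing agonist entry. If that happens at one of your two sites, a ten-minute assay counts only the other, giving half the Bmax.

Add agonist first for your usual ten minutes, then add nanobody for your normal coating time with agonist still present. Alongside, run precoated and uncoated receptor with saturating agonist for 10, 30, 120 and 240 minutes, with matched nonspecific binding controls. Full binding with agonist first, or a slow climb after precoating, points to restricted access. Use whichever protocol restores the plateau, but treat Kd values as apparent unless both orders agree.

If binding stays at half in both orders, the nanobody may instead have lowered one site's affinity beyond your concentration range, or enough to lose agonist during washing. Extend the range tenfold and try a wash-free format such as scintillation proximity. It is also worth titrating the nanobody, since a loss that levels off at 50% supports an effect on one of the two sites.

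If you must precoat and longer incubation doesn't help, determine total sites on a parallel uncoated aliquot, and report the coated value as accessible sites.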